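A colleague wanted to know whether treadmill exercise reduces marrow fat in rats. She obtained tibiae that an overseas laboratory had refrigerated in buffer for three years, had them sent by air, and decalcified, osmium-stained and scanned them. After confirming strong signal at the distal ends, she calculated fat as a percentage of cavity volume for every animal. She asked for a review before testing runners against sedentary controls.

Three years in buffer followed by a flight is the detail that matters. Mouse tibiae handled that way can rupture proximally and shed marrow. The evidence is limited, does not separate storage from transport, and may not extend to rats, but her own scans can show whether it happened.

Neither of her safeguards addresses this. Distal signal persists after proximal loss, and an emptied cavity stays in the denominator. More ruptures among runners could mimic a benefit of exercise, while more among controls could conceal one.

She should return to the unsegmented slices, blinded, with contrast adjusted for decalcified cortex. Each bone needs an intact or ruptured label, based on a split wall with lost or protruding marrow. Vascular canals and weak staining alone do not qualify.

Next she should tally ruptures by group and compare the two classes within sex and exercise condition. Lower proximal and total fat with similar distal fat would fit leakage. Her main proximal and total tests should use intact tibiae only, while sound distal regions may remain if that comparison supports it.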